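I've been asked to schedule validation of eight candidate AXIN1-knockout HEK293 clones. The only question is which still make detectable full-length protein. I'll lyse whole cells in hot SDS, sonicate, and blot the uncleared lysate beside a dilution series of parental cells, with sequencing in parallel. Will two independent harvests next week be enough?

That depends on whether the blot means what I think it does. This line carries a viral protein that can move my target, and displaced protein can fool an assay. Adenoviral E1B-55k can corral endogenous AXIN1, APC, DVL2 and tankyrase into a single 1–4 µm perinuclear aggregate. Accounts vary between labs, so for a localization study I'd check by co-staining rather than trust position, score those bodies apart, and confirm with knockdown and an E1B-free line.

To mislead me here, though, location would have to affect detection. I'm denaturing whole cells and discarding no pellet, so AXIN1 enters the sample wherever it was sitting. Aggregates may well be present, but they can't supply full-length protein to a clone that no longer encodes it. I'll book the two harvests, include the usual loading control, and keep the clones whose blots and sequences agree.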